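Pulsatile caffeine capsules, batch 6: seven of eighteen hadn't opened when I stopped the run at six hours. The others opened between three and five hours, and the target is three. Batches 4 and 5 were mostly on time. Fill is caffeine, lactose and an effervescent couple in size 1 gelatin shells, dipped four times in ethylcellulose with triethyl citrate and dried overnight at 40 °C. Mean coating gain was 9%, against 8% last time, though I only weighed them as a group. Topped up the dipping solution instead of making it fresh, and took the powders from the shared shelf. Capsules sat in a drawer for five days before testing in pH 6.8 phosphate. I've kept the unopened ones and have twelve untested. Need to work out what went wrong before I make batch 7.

My best bet is a thicker, more variable coat from the topped-up dipping solution. Solvent evaporates, so each dip deposits more ethylcellulose, which slows water entry and resists rupture. A 9% mean could easily hide capsules at 11% or more. Next is a weak effervescent couple, either from damp shared powders or from reacting in the drawer. Uneven blending comes third.

Start by cutting open the seven failures. A dry core means water didn't get through, which implicates the coat. A wet core points towards too little gas or a film too strong to burst. Peel and dry the films, then compare thickness with a micrometer, ideally against batch 5 leftovers.

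Next, empty three untested capsules and measure gas from equal weights of their fill, a new blend from the shelf powders and one from unopened stock. If only the capsule fill is low, suspect storage or mixing. If the shelf blend is low too, replace the powders. Weigh and number the other nine, run them until they open, and measure their films. If the thickest open last, you have your answer.

For batch 7, make fresh dipping solution, keep it covered, and hold withdrawal speed constant. Track ten capsules individually and coat to 8% dry gain, however many dips that takes. Since earlier batches were only mostly on time, make small groups at 7% and 9% too. Use dry, sieved powders, check fill weights, and store sealed with silica gel for a fixed interval before testing. Alternating the end you dip first helps even out the film.

If timing still scatters with uniform coats and good gas yield, add a swelling layer of croscarmellose under the ethylcellulose so that rupture depends less on gas.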